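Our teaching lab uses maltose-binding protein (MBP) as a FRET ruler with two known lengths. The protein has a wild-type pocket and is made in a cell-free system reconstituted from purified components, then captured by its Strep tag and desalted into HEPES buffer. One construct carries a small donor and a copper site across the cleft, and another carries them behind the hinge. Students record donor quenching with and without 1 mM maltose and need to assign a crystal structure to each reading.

Assign the open structure to plain buffer and the closed structure to maltose. That assignment can fail when wild-type MBP comes from mammalian cells, because it can arrive closed, apparently around a host ligand that resists washing. Such protein calls for the W340A mutation and 10 mM maltose. This preparation has met neither cell contents nor a sugar eluent, so proceed normally.

1. Keep the wild-type pocket, since there is no source of a ligand to fill it.
2. Keep maltose at 1 mM. With a Kd near 2 µM, occupancy = [L]/(Kd + [L]) exceeds 99%.
3. Calculate E = 1 − F(with copper)/F(without copper) in each state. First divide the fluorescence ratio by that of a construct lacking the copper site, which removes nonspecific quenching.
4. Confirm that maltose raises E across the cleft and lowers it behind the hinge, as closure predicts.
5. Convert with r = R₀(1/E − 1)^(1/6) and compare with the β-carbon distances. Expect agreement within a few ångströms and a slightly compressed change, because each state spans a range of distances.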